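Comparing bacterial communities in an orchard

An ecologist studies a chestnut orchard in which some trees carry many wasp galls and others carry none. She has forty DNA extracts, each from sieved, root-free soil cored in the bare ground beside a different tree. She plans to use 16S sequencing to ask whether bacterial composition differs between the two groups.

Choose the protocol according to the material extracted. Here that material is root-free soil, in which plant DNA is normally a minor component, so standard soil 16S primers are appropriate.

The ecologist should amplify all forty extracts with one primer pair, include an extraction blank and classify the reads. Discarding the few organelle sequences is routine, and counting them confirms that little depth was lost. She can then choose a depth at which rarefaction curves level off and compare the groups using weighted UniFrac and PERMANOVA.

The decision would change if she ground up the galls themselves. Plant DNA would then dominate, and chloroplast and mitochondrial genes could take nearly every read. Such tissue calls for a sequenced pilot with chloroplast-discriminating V5–V7 primers and size selection, whose success varies between laboratories and must be checked locally. Where host reads persist, host-matched oligos bearing 3′ C3 spacers are added to the first PCR to block them. Her soil presents no such excess of host template, and she can proceed with the ordinary workflow.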